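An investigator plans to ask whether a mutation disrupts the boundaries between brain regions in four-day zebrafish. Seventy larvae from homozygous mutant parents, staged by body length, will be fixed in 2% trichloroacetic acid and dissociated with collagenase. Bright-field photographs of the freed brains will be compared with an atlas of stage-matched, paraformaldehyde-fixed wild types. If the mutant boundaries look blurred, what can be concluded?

Model answer: General growth delay is the familiar objection, but the specimens are matched by stage.

The sample and its reference have been prepared differently. Whenever preparation affects the property being scored, its effect can pass for a difference between groups. Trichloroacetic acid makes bright-field morphology indistinct, so even normal brains would look blurred beside this atlas. Nothing could be concluded about the mutation, and a defect might be falsely reported.

This fixative suits a different readout. After 10–20 minutes in 1 mg/mL collagenase, larvae fixed in it fall apart on gentle swirling, giving intact brains in bulk that stain well for GFP and acetylated tubulin, though not for every antigen. If axon tracts can answer the question, prepare both genotypes that way and stain with anti-acetylated tubulin, starting at 1:1,000. If bright-field boundaries are essential, fix both in paraformaldehyde and dissect by hand.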